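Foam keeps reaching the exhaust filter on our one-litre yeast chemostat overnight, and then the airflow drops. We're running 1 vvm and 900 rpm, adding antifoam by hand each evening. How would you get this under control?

I'd replace the evening dose with continuous antifoam and cut the airflow. Most likely the dose is wearing off and washing out overnight.

- Put antifoam in the feed. Start around 0.1 mL per litre of Antifoam 204 or polypropylene glycol 2000, doubling it if necessary. Keep the reservoir stirred, because antifoam separates. Alternatively, use a timed pump to deliver the same daily amount in small shots every 15 to 30 minutes.
- Try 0.5 vvm, since less gas makes less foam, then lower the stirring towards 700 to 800 rpm if you can. Keep dissolved oxygen above about 30%, checking after the antifoam goes in because it can reduce oxygen transfer.
- Check the working volume. A slipping or partly blocked effluent line lets the level creep up. Aim for roughly 30% headspace, with the top impeller well submerged.

The overnight logs and a phone time-lapse should separate the causes. Foam returning gradually a few hours after dosing points to antifoam running out, while a rising liquid level points to the outflow. Sudden foam alongside a pH or oxygen excursion suggests stressed cells, so check the feed and base pumps.

Replace the exhaust filter now, since one wetted with foam rarely recovers and can pressurise the vessel. Fit a sterile 0.5 to 1 litre catch bottle ahead of the new one, and ideally a spare filter on a clamped Y branch so you can switch aseptically. Check that the condenser stays cold overnight, because condensate alone can block a filter.

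If foam still gets through, use a foam probe to trigger the antifoam pump, with short pulses and a delay of a minute or so to prevent overdosing. Once the settings work, keep them the same across runs and allow five volume changes before taking steady-state samples.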